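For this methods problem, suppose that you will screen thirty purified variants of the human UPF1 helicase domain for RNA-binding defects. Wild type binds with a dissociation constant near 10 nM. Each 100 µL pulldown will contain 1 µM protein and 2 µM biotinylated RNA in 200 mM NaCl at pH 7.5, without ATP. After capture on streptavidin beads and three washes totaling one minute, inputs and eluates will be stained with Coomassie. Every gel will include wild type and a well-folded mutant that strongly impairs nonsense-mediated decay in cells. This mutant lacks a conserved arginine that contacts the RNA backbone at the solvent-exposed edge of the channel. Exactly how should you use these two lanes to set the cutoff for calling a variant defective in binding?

Should I put the cutoff midway between wild type and the mutant? Only if the mutant really loses binding in this assay. Its decay phenotype doesn't establish that, because decay also requires ATP hydrolysis, translocation and partner interactions. Good folding excludes gross misfolding, but losing one peripheral backbone contact could leave substantial affinity.

Would I see a modest loss? With 1 µM protein and 2 µM RNA, at least 1 µM RNA remains free, assuming one protein per RNA. Wild-type occupancy is about 1000/(1000 + 10), or 99%. A tenfold weaker mutant still gives at least 1000/(1000 + 100), or 91%. Binding is nearly saturated, so those bands could look identical.

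Could the washes expose the difference? They might, since retention then depends on dissociation competing with rebinding. With an illustrative association rate of 10⁶ per molar per second, wild type dissociates at 10⁶ × 10⁻⁸ = 0.01 per second, so a tenfold faster mutant could largely escape within a minute. But I don't know these rates, and dense RNA on the beads favors recapture. Nor does 200 mM salt guarantee separation, and without ATP any defect specific to the ATPase cycle stays hidden.

How, then, do I use the lanes? I would not set the cutoff from this pair. I suspect the mutant will resemble wild type, though wash kinetics and mixed results across labs for such mutants leave me only moderately sure, and I would treat it as another test variant. I would divide each eluate by its input, subtract the corresponding ratio for a no-RNA bead control, and normalize to wild type on the same gel. Using independent wild-type replicates to measure scatter, I would call a variant defective when it reproducibly falls more than three standard deviations below their mean. A pass would mean only that the variant is retained under these nearly saturating conditions, since its affinity could still be reduced.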